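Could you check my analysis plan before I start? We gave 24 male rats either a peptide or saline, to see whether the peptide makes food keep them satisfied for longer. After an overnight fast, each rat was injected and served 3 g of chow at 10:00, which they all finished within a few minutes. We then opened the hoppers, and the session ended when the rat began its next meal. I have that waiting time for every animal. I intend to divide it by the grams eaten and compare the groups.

Your plan is sound. Minutes per gram becomes misleading when animals eat a series of meals of varying size. Food left from earlier meals then makes the latest meal a poor guide to gut fullness, and division mixes baseline waiting time with the delay caused by food. Such records call for reconstructing fullness with an emptying model and regressing intervals on it.

Your rats, however, all ate the same 3 g after a fast. There is essentially nothing to carry forward, and every wait is divided by the same number. Comparing ratios is therefore equivalent to comparing waiting times.

1. Calculate each rat's wait from the end of the portion, and divide by 3 g.
2. Plot the individual values by group.
3. Compare the groups with Welch's t-test, using logarithms if the values are strongly skewed.
4. Report the effect with its confidence interval, and give the waits in minutes too.

Describe the result as the peptide's effect on the delay after a 3 g meal in fasted rats, since freely fed animals may behave differently.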